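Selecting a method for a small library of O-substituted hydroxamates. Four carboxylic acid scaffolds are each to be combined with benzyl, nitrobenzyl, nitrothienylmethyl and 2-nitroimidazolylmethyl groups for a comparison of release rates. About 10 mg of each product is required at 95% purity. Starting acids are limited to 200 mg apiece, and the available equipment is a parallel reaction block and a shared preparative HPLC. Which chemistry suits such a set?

I would convert each acid to its hydroxamic acid once, then divide it and O-alkylate with the four halides. This avoids the nitroimidazolylmethoxyamine, which is too unstable to rely on, and supplies the parent standards for your release assay.

Couple 150 mg of each acid with O-(tetrahydropyranyl)hydroxylamine, EDC and HOBt (1.3 equivalents each) in DMF, then deprotect with dilute HCl in methanol. For scaffolds near 300 Da, that should allow four reactions of about 0.08 mmol, each needing roughly 30% yield. Protect any nucleophilic amines and indole nitrogens first.

Alkylate with 0.9 equivalent of halide and 1.2 of potassium carbonate in 1 mL of DMF at room temperature, checking at two hours and overnight. Use the benzylic bromides and the heteroarylmethyl chlorides, and rehearse with one scaffold before filling the block. If dialkylation is troublesome, make the benzyl and nitrobenzyl members by coupling the acids with the commercial alkoxyamine hydrochlorides, which also fixes the attachment site. Freshly made nitrothienylmethoxyamine couples too. Keep to alkylation for the nitroimidazoles, if necessary deprotonating first with 1.0 equivalent of sodium hydride in dry DMF at −5 °C. Never heat that mixture, as it can run away.

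Neutralise, filter and purify by preparative HPLC in water and acetonitrile with 0.1% formic acid, then freeze-dry promptly. N-Alkyl isomers share the product mass, so confirm by NMR and a negative ferric chloride test. Check residual parent separately, aiming below 0.5%, because it will look like early release.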